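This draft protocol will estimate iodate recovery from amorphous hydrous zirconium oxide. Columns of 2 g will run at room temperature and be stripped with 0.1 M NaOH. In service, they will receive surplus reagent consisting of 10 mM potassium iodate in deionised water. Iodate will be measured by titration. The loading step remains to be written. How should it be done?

The obvious choice is saturation with concentrated pure solution, which misleads when service conditions bind a solute differently. On this oxide it leaves alkali-resistant iodate that is largely absent after dilute, sulfate-bearing feed, probably because sulfate blocks the sites. That residue is no constant, either proportionally or per gram.

Your service feed, however, is itself pure 10 mM iodate. The simple test reproduces it, so expect about 1 mmol/g bound and a real residue of 12–20%. Proceed in the ordinary way.

1. Load fresh oxide with pure 10 mM iodate at the reagent's pH until effluent matches feed, and sum the uptake.
2. Rinse briefly and strip until release is negligible.
3. Divide the amount released by the amount bound.
4. Rinse, pass 0.1 M HCl until outlet and inlet pH agree, and repeat for several cycles, reporting the first separately.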